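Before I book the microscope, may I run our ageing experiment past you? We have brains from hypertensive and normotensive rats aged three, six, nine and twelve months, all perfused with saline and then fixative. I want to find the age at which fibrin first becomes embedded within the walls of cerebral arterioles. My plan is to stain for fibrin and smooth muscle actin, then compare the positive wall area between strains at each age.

Your perfused brains will serve well. Flushing can delay an apparent onset when the target is early coagula drifting or loosely attached in the lumen. Fibrin embedded within a vessel wall stays put, and removing the blood makes it easier to see. Outline the walls on coded sections, set thresholds from age-matched normotensive rats, and calculate one mean positive fraction per animal. Report the youngest age with a clear excess as the first detectable wall deposition. If three months is already positive, add younger rats.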